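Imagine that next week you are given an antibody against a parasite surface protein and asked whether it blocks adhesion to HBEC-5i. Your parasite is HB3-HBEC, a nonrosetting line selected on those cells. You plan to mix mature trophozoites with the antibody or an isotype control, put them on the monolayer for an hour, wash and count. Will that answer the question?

Yes, it will. Think about when an hour with trophozoites misleads us. It happens with a rosetting line such as IT/R29, which scarcely binds HBEC-5i in that format and binds far better when left overnight from ring stage and washed by gravity. We suspect that the rosettes get in the way. Even there, experience differs among labs, so you would compare the two starts yourself.

Now look at your parasite. HB3-HBEC doesn't rosette. Its trophozoites bind these cells well within an hour, and starting from rings brings no clear gain. You would be adding a night to the experiment for no evident benefit.

So put your effort into the ordinary things. Match the antibody and isotype concentrations, keep parasitemia and hematocrit equal, and include an untreated well and a nonbinding control. Wash everything alike and count coded slides. Then express binding with the antibody as a percentage of binding with the isotype control. Go ahead with the one-hour assay.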